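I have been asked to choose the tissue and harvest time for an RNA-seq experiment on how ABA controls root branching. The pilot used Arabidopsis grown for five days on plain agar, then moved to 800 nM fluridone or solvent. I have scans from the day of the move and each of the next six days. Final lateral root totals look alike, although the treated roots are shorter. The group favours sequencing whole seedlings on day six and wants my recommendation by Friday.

These seedlings already had five days of root when they met the drug. Fluridone increases lateral number on that older stretch and suppresses it on later growth, so similar totals may conceal two opposite responses. Grinding whole seedlings would blend them again. Day six is also too late for the temporary auxin rise that apparently drives the induction, and would largely capture carotenoid deficiency.

I need to rescore the pilot before choosing samples.

1. I will locate each original tip on later scans using root length at transfer. On new plates I will mark it and image daily.
2. At days three to four, I will count emerged laterals on either side of that point, record both lengths, and compare each zone with its solvent counterpart. Extra laterals on the older stretch cannot come from dividing by a shorter root. The other scans will show the timing, and staging primordia can distinguish initiation from quicker emergence.
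3. For overall density, I will divide emerged laterals by the distance from the root–shoot junction to the youngest emerged lateral.

If the pattern holds, I will recommend harvesting roots at about four and 24 hours, then old and new segments separately at days three to four, all with matched controls. I will confirm those times on our plates and measure root auxin during the first day, leaving out shoots, which would dilute the signal.

The ABA premise also needs checking before we pay for libraries. Neither ABA nor strigolactone loss is likely to be the main cause, so I will add back ABA and GR24 and treat the corresponding mutants. A second phytoene desaturase inhibitor should reproduce the pattern. I will also try 20 µM retinal, which can reverse both branching changes, scoring elongation by day two before that rescue fades. Retinal depletion itself remains unproven.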